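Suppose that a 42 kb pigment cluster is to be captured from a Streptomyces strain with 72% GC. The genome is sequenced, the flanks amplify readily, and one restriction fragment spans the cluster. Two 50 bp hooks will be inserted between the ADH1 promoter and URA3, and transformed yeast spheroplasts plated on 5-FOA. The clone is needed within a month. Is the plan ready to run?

Notice that one stretch of the vector has two jobs. When components share a position, a limit imposed by one can leave the other too small to work well, although nothing required them to be together.

Here the gap between promoter and gene tolerates only about 130 bp if reclosed vector is to express URA3 and be killed. The hooks have been sized to fit that gap. Such hooks capture some clusters but can yield nothing for others, probably because they recombine poorly. The month could pass with a perfectly clonable cluster being judged unclonable. Long arms without counter-selection would mostly give empty vector.

Revise the plan, because long arms and counter-selection are compatible. Amplify about 1 kb at each boundary, within the restriction fragment, and assemble left arm, promoter, PmeI site, URA3 and right arm, preserving the arms' genomic order and orientation. Confirm that PmeI cuts nowhere else, and linearize. End joining now restores URA3, whereas recombination at both arms removes it. Select on 1 mg/ml 5-FOA, and screen for both ends and the middle of the cluster.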